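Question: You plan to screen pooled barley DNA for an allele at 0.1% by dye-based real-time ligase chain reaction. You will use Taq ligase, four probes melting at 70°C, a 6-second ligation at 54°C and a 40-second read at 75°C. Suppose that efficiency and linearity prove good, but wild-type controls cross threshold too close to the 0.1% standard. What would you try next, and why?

Model answer: The cycle contains a step intended only for measurement, which lasts far longer than the intended reaction and leaves the enzyme active. Such a step can produce appreciable side product even under unfavourable conditions, because a slow rate is offset by a long exposure. Exponential amplification then makes that product visible.

Here the ligase spends nearly seven times as long in the read as in the ligation step. Although the read is above the probes' predicted melting temperature, they probably still bind momentarily to wild-type template or each other and become joined. This would bring the controls forward and hide the rare allele, while efficiency and linearity stayed good. One might wrongly blame the chemistry, though the limited evidence suggests no gain from Pfu ligase or gap filling.

I would first treat the read as a second ligation step and cut it to the cycler's reliable minimum, trying 30 seconds and then 15. A difference of ten seconds can change detection and quantification limits about threefold. I would also shorten one probe per strand to melt at 65–67°C, leaving its partner at 70°C. For each setting, I would rerun the standards with about 25 wild-type samples, and keep whichever gives the lowest limits.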